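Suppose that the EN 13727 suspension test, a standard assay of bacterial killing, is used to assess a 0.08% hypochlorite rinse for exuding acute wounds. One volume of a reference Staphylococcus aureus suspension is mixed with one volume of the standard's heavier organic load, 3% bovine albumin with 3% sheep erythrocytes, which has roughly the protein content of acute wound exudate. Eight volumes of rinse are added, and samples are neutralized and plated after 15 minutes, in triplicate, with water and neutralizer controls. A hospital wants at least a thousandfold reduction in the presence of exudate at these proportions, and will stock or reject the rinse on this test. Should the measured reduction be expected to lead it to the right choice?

A 0.08% sodium hypochlorite rinse is about 11 mM, or 8.6 mM after mixing. How much remains available to kill bacteria? The load is diluted tenfold, leaving 3 g/L albumin, about 45 µM. With roughly a hundred reactive groups per molecule, that can consume around 5 mM, and more as sulfur groups oxidize further. Supply and demand are therefore close, and a modest difference in composition could separate rapid killing from very little.

Is the tenfold dilution unfairly generous? No, the hospital specified these proportions. Could killing continue after sampling? The neutralizer controls cover that, and the water control accounts for cells lost in handling.

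Does matching protein content also match chlorine consumption, then? Acute exudate resembles diluted serum, usually with few red cells unless the wound is bleeding. It carries urate and ascorbate, but a few hundred micromolar diluted tenfold hardly dents 8.6 mM. The test's erythrocytes bring much more. They lyse and release about 1 g/L hemoglobin, whose side chains and heme can consume another couple of millimolar or more, much of what the albumin left.

And is the consumed chlorine all inactive? Some becomes chloramines on amino groups, which kill slowly and could contribute over 15 minutes. Red cell thiols and heme iron can destroy those too. So the standard mixture may lose both its free chlorine and part of that reserve, while exudate with similar total protein retains enough to kill. Triplicates would simply repeat the difference.

I would not rely on this test to give the right choice. The main risk is a reduction below a thousandfold that makes the hospital reject a rinse that would meet its target in acute exudate. I am fairly confident that the loads are not equivalent, and moderately confident that the gap would change the decision. Before rejecting the rinse, the hospital should run the same assay with pooled acute wound exudate and decide on that result.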